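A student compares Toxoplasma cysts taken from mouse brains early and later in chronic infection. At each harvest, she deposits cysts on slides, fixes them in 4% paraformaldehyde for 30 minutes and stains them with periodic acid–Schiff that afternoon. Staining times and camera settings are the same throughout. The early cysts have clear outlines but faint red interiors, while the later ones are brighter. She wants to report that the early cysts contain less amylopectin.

**1. When can preservation make cysts seem low in amylopectin?**

This happens when they are fixed and stored in methanol at −20 °C. They fluoresce less than paraformaldehyde-fixed cysts kept in buffer, so more pixels fall below fixed thresholds. Mixing the two preparations can create a false difference between groups.

**2. Could that account for her faint cysts?**

It could not. Both groups received the same paraformaldehyde treatment and were stained on the day of harvest, so neither methanol nor slide age is involved. Amylopectin varies over infection, and her ordinary reading is appropriate. She has no reason to repeat the harvests with another fixative.

**3. How should she finish the analysis?**

She should measure central optical sections from about 30 random cysts per condition. For each cyst, she divides the pixel count in each intensity bin by the total, using the same cutoffs throughout. With the routine specificity control, in which amyloglucosidase should remove most signal compared with buffer alone, she can report lower relative amylopectin in the early cysts.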